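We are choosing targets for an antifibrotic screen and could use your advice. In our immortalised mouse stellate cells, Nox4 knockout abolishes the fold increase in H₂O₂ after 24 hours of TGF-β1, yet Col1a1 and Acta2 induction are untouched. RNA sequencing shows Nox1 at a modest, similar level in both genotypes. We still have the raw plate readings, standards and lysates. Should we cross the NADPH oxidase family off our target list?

Keep the family for now. Your knockout may have traded an inducible peroxide signal for a permanently higher one sustained by NOX1, and fold changes would conceal that.

Start with the saved readings, since they decide what follows. Use the standards and lysate protein to calculate H₂O₂ / (mg protein × assay hours), then compare the four groups directly. Low knockout rates indicate real depletion, while high, unresponsive rates suggest a remaining source.

Next, look up Cyba, Noxo1, Noxa1, Rac1 and the NOX2 partners in your sequencing data, and blot the lysates for p22phox. This shared subunit can increase with Nox1 unchanged, although it is not proven to drive the activity.

If output is high, transiently silence Nox1 in the knockout alongside a non-targeting control. Require a fall in both H₂O₂ and Col1a1/Acta2 induction. Then test each knockdown and the pair in unedited cells and another line. If only the pair works, your screen should address both enzymes.

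Experience varies between laboratories, so establish this in your screening cells before committing.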